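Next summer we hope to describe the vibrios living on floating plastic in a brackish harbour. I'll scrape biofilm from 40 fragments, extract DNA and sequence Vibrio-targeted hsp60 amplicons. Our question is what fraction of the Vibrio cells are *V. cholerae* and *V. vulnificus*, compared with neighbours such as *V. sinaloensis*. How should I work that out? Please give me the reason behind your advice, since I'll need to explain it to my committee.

A quick conversion of reads to cells could make your two species look commoner than they are. In cultured mixtures, each more than doubles its share when it forms about a tenth of the cells, whereas *V. sinaloensis* drops severalfold. Whether harbour biofilms behave likewise is open.

Tell your committee that the effect in cultures is established but its cause is not. Both species carry hsp60 on each chromosome, which may contribute, yet a twofold difference cannot account for the full spread, so halving is unjustified. Better primer binding and more DNA recovered per cell are other candidates.

Check your workflow by extracting and amplifying replicated even and uneven mixtures of counted cells alongside the scrapings. If the error matters, try estimating efficiencies as read share over cell share in the even mixture. Divide sample shares by them and rescale to one, exploring several values for uncalibrated species. Verify that this reproduces the uneven mixtures.

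Passing would not prove accuracy on plastic, so make read shares your main result, with both species marked as possible overestimates.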